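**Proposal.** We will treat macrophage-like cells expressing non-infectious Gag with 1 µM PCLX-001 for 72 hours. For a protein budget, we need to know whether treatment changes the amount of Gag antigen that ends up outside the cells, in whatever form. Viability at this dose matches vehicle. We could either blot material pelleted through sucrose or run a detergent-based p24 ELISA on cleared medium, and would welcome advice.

**Review.** Toxicity would be the standard objection, but viability is preserved.

The design does resemble a risky one, since the ELISA adds together different forms of an antigen. A pooled reading misleads when it is reported as one of its parts. Under this treatment, supernatant p24 can climb about threefold while particle release becomes undetectable, probably because unassembled Gag leaves in soluble form. Anyone studying budding would have to measure pelleted Gag separately.

Your budget, however, counts exported antigen in any form. Soluble release may well occur, and it belongs in your answer, whereas a pellet would omit it. Use the ELISA. Clear the medium at 3,000 g for 10 minutes, dilute it into the standard range, and report total supernatant p24 relative to matched vehicle.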